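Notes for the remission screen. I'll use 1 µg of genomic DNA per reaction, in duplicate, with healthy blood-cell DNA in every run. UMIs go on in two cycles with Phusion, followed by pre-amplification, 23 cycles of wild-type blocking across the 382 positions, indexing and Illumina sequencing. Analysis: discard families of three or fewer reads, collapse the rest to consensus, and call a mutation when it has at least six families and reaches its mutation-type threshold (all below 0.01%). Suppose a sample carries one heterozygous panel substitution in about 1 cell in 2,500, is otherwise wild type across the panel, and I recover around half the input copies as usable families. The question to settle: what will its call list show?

Start with the molecules you have. One microgram is roughly 300,000 haploid copies, or 150,000 cells, so you expect about 60 mutant copies, an allele fraction of 0.02%. Half recovery gives around 30 families per reaction, and sampling will rarely bring that anywhere near six.

Could errors add other calls? Sequencing errors and late PCR errors are mostly outvoted within families. Tagging errors can survive consensus, and the blocker enriches them like real variants. Your healthy DNA cannot cancel these individually, because they arise at random. But at roughly one Phusion error per million bases, 150,000 families yield only a few tenths of a false family per position. Reaching six of the same substitution takes a rate near 40 per million, so even across 382 positions, false calls should be uncommon.

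The sample could also carry more deamination or oxidation than the healthy control, and that background would not cancel. With similarly extracted, unfixed DNA, though, it is unlikely to clear both the family minimum and the mutation-type thresholds.

Finally, blocking depletes wild-type families, so the observed family ratio would overstate the allele fraction. Use input copies adjusted for recovery as your denominator.

You should see one call, the true substitution, in both duplicates, with roughly 30 families each (commonly 20 to 40) and an allele fraction near 0.02%. Scattered error families will appear in the raw data but should fall below your filters, leaving the rest of the panel uncalled.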